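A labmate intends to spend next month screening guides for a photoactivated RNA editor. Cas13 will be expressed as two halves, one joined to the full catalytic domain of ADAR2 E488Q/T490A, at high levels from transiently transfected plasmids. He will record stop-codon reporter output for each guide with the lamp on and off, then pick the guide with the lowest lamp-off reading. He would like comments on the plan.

First run the reporter with the deaminase-bearing half and no guide, at comparable deaminase expression. Compare that with the reporter alone and the complete editor in darkness. This overexpressed deaminase restores some signal without a guide or Cas13, so every candidate could share a background that screening cannot remove. Guides and split sites matter too, and this comparison shows where to begin. If the unguided half gives most of the leak, postpone the screen and compare deaminase variants with the lamp on and off. Expect weaker induced signal from quieter variants, and accept one only if enough remains.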